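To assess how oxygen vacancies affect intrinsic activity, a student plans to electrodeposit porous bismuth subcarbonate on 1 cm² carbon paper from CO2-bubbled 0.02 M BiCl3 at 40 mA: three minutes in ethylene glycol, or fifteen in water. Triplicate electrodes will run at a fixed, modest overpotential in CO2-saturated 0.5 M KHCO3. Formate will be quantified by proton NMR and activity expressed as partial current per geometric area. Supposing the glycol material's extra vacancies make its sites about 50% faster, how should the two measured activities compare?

A porous electrode's current per geometric area reflects both the rate per site and the number of accessible sites. At modest overpotential, much of the internal surface contributes. The water deposition passes 36 C against 7.2 C in glycol, so it could deposit roughly five times as much material, with a different morphology too.

The water electrode will therefore probably appear more active despite its slower sites, since it needs only 1.5 times the accessible surface to draw level. If surface scaled with charge, it would give roughly three times the formate current. To assess the vacancies, the student should match loadings and normalise to electrochemically active area, estimated for example from double-layer capacitance.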